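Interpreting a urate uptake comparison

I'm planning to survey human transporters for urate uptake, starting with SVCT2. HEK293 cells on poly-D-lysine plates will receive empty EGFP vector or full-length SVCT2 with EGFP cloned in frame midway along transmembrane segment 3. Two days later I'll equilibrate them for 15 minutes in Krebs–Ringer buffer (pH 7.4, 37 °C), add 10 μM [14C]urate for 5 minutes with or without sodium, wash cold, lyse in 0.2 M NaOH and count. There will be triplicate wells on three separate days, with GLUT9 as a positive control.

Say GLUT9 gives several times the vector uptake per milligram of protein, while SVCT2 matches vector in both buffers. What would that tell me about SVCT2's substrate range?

It would tell you essentially nothing about SVCT2's substrate range, because this construct is almost certainly inactive. EGFP is a soluble barrel of about 240 residues, and putting it midway along a membrane-spanning helix will disrupt the transporter's folding and probably leave it trapped inside the cell. You would expect vector-level uptake in both buffers whether or not native SVCT2 carries urate. GLUT9 shows only that the assay works, and green fluorescence would not establish that SVCT2 is functional.

Move EGFP to a terminus or use untagged SVCT2, confirm sodium-dependent uptake of its known substrate, ascorbate, and then repeat the urate comparison.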